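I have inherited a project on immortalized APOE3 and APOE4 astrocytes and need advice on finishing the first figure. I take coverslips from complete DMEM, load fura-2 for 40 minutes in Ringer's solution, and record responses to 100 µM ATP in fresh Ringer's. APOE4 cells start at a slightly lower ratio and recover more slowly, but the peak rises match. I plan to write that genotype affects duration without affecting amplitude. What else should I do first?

Hold the amplitude claim until you have recorded with serum present. Resting and decay differences survive in saline, but APOE3 peaks climb to the APOE4 height within 2-5 minutes of leaving serum. With serum, expect APOE4 peaks to be roughly two to three times larger.

You can keep your loading step. Follow it with three washes and a 25-minute rest in phenol-red-free DMEM plus 10% FBS, buffered to pH 7.4. Perfuse that medium at 37°C, and make up your ATP in it too. This is the change that matters most.

On the same days, move extra recovered coverslips into Ringer's for five minutes. Stimulate some there, and give the others five minutes back in serum first. APOE3 peaks should go up and come down again while APOE4 stays steady. That control matters because the effect has not been established beyond one pair of lines.

From background-subtracted F340/F380, report the resting ratio, peak rise and fraction remaining at 20 seconds. Collect three or more passages with one FBS lot, test for an interaction between genotype and bath, and then try a different lot.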